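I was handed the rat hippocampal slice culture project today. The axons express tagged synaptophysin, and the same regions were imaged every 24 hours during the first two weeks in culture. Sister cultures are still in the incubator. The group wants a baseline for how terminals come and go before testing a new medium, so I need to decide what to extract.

Ordinarily I would match puncta between days, but that counts a relocated terminal as both lost and new. Immature puncta move, split and merge within minutes, so I would inflate turnover, probably most in early cultures. Keeping only big ones won't rescue it, since they also wander. I'll reduce each daily stack to count/volume and report net percentage change. For individual histories, I'll film sister cultures every 30 seconds for 20 minutes. Support comes from limited work in mouse cortex, so those films must also establish how mobile our puncta are.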